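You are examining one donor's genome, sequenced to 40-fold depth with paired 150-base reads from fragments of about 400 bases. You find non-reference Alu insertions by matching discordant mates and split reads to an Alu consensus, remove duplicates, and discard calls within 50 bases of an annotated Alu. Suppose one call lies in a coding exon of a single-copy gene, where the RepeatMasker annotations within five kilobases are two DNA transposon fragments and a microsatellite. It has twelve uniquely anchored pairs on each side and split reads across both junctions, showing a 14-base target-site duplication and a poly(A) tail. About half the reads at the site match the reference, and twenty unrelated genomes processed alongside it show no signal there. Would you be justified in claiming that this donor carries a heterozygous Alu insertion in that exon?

The human genome holds over a million Alu copies, so a read that matches the consensus says little about where it came from. My evidence for location lies in the unique sequence attached to those reads. A nearby reference Alu could produce such pairs through misalignment or a small rearrangement, but none is annotated within five kilobases, far beyond the reach of a 400-base fragment. Neither the DNA transposon fragments nor the microsatellite resembles the body of an Alu. An A-rich microsatellite might imitate a tail, but it could not supply the other junction.

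Could the anchors belong somewhere else? A paralogue carrying an Alu could lend its reads to this exon, but the gene is single-copy and the anchors map uniquely on both sides. A common duplication missing from the reference, or a systematic alignment error, should also have left some signal in the twenty other genomes.

Library preparation can join unrelated fragments, and amplification can make one such accident look like many. Here, though, duplicates have been removed, and twenty-four pairs remain. Random joins would not converge on one site from both directions, still less produce a 14-base target-site duplication and a poly(A) tail. Those are the expected marks of insertion by the LINE-1 machinery that Alu uses.

That leaves the genotype. At 40-fold depth, each chromosome copy contributes about 20-fold coverage, or one fragment starting every fifteen bases. With a window of roughly two hundred bases in which a fragment can anchor and reach the insertion, I expect about a dozen pairs per side, as observed. Trace contamination or a small somatic clone would give far fewer, and a homozygous insertion would leave almost no reads crossing the site intact. About half do.

I am highly confident in this call, and I would report a heterozygous Alu insertion in that exon without further experiments. Its effect on the gene is a separate question, but the evidence for its presence and genotype is sufficient as it stands.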